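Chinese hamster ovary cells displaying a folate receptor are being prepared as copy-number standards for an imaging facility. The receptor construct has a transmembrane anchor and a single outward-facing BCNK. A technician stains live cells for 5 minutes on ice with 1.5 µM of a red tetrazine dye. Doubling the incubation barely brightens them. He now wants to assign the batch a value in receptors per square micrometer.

**Question 1. Does the steady signal mean that every receptor carries dye?**

No. Surface labeling typically races for 1-2 minutes and then slows over tenfold, which can resemble an endpoint while something like 80% of sites remain unreacted. Rate constants from solution miss this behavior. A standard based on dye alone could be about fivefold low and pass that error to every user. Moving to 37 °C or waiting longer recovers little, and additional dye offers dwindling benefit while endangering the cells.

**Question 2. How should he assign the value?**

He needs a reference of known brightness on every receptor, so he should remake the standard with eGFP on the cytoplasmic end.

First, he measures count rate divided by particle number, called B, for each fluorophore in solution, using fluorescence correlation spectroscopy with the acquisition settings unchanged. The dye must have spent 30 minutes with a 500-fold excess of BCNK to remove quenching.

Next, he chills the cells, stains as before, and captures midplane photon-counting images of 15-40 of them within the detector's linear range. A single membrane mask serves all channels.

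Finally, he converts each channel with N = mean counts / (pixel dwell time × B), and divides the eGFP result by 0.8 because not all eGFP fluoresces. The batch's density is N(eGFP) / (πw₀z₀), where w₀ is the lateral focal radius and z₀ the axial one. Its labeled fraction, N(dye) / N(eGFP), should be recorded alongside.

**Question 3. Could he simply multiply the dye density by five?**

That is suitable only for rough planning. Results vary among research groups, and hamster cells or this dye may give another yield, so he must check directly. He should also confirm that dim and bright expressers share the same labeled fraction and that BCNK-free cells stay essentially dark. As a test of the calibration, a saturating 1:1 fluorescent ligand should show full occupancy on receptor without BCNK, once its nonfluorescent share is accounted for.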